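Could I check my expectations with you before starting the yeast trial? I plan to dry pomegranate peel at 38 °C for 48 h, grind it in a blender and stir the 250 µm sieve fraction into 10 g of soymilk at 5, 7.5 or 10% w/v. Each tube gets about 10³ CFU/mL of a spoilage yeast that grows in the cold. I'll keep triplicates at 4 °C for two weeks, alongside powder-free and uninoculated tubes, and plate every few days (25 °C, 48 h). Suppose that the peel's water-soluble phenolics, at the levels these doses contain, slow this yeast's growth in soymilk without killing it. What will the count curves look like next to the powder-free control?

Since slowing in soymilk is assumed, the question is whether the procedure would hide or distort it. Particle size is one candidate, because phenolics must leave the powder before they can act. However, water-soluble compounds should largely escape from wetted particles around 250 µm within minutes to hours, even in the cold, whereas yeast at 4 °C takes many hours to days to double. Release would have to take several days to reshape the curves, so the sieve cut should matter little.

Peel dried at 38 °C is also not sterile, and its own yeasts and moulds could add colonies. To erase the effect, they would need to rival an inoculum of 10³ CFU/mL already suited to cold growth. That is unlikely with sound, promptly dried peel, and uninoculated tubes containing powder would reveal it. Phenolics carried onto the plates should not hide survivors, since an exposure that only slows growth is further diluted there.

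The curves should therefore all start near 3 log CFU/mL. The powder-free control should rise first and fastest, plausibly by roughly two to four logs over two weeks, depending on the strain. The treated curves should rise more gently, perhaps after a longer lag, with 5% closest to the control and 10% lowest, although neighbouring doses may overlap. None should show a sustained fall below the starting count. The gap will widen while the control is growing exponentially, and may narrow late if the control plateaus while the treated yeast keeps growing.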